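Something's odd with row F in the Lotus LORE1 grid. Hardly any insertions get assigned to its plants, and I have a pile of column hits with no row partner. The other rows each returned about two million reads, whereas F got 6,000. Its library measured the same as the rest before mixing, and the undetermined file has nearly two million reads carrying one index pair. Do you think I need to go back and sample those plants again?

No, I wouldn't resample. Row F's reads are almost certainly the two million in the undetermined file, which would also explain your unpartnered column hits. Most likely its index pair is wrong in the sample sheet, or the library received a different pair from the one planned.

Compare the observed pair with F's entry and your bench notes, looking for a typo, swapped i7 and i5, or a reverse complement. Check that no other library on the run could own it. Then correct the sheet and demultiplex again, or extract that pair from the undetermined FASTQ using the indexes in the read headers. Keep the mismatch allowance as it was.

To confirm their identity, map those reads and check that they carry LORE1 junctions matching your orphan column hits. Those should now resolve to plants in row F. Leave out the original 6,000 reads, which may be misassigned from other libraries, and rerun the assignment for the whole grid. Junction PCR on two or three of the assigned plants would give an independent check.

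If the reads turn out to belong to something else, check the indexing and resequence F's library, or remake it from the stored row DNA.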